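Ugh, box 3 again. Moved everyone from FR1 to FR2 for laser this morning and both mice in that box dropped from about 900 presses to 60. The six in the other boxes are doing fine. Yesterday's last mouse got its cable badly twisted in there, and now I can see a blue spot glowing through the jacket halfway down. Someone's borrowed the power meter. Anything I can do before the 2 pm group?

Swap the patch cable. A new blue spot halfway down after a bad twist almost certainly means the fiber has broken there, so little light is reaching the mice. The other six coped with FR2, so I wouldn't blame the schedule. Tape won't fix it.

Use a spare with the same core diameter and numerical aperture, clean the ends and leave the laser setting alone. Without the meter, point it at white paper beside a cable from a good box and compare the spots on your phone with exposure locked, wearing your laser goggles. That will only catch a big loss, but it's enough for today. If the new one looks dim too, check the rotary joint and laser coupling. Make sure the joint spins freely anyway, since a sticky one may have caused the twist, then press the lever twice to confirm that a train fires.

If there's no spare, run the box 3 mice in a working box afterward. Running late is better than giving them a session without reward.

Flag this morning's two sessions as equipment failures, along with yesterday's last one as suspect. Today's pair effectively had extinction, so give them a session on FR1 and move them up once they're near their usual totals. Measure the new cable's output when the meter comes back.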